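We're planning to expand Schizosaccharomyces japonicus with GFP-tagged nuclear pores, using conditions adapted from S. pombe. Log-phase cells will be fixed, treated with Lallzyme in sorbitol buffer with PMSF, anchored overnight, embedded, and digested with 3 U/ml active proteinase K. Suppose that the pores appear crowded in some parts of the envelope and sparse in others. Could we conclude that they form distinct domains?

Your interpretation requires uniform softening, yet you are using a marginal digestion and suppressing a side activity that could supplement it. When two sources contribute to a barely adequate total, losing the unofficial one can leave parts of a specimen still holding together.

In S. pombe, the unofficial source is probably a protease in Lallzyme, since including PMSF gives stunted or distorted expansion at your proteinase K dose. I can only suspect the same in S. japonicus. If it happens, patches of envelope that stretch less will look rich in pores, and you could describe domains that the preparation created.

Before drawing that conclusion, prepare matched samples with and without PMSF. Compare cell width and nuclear diameter with those of unexpanded cells, looking for both to scale with the gel. Artificial patches should fade as expansion becomes uniform, whereas real domains should persist. Make uninhibited Lallzyme your working method if it expands evenly, and guard the GFP as one would in S. pombe, by keeping detergent away until the walls are off and casting the gel with 0.05% fresh glutathione.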